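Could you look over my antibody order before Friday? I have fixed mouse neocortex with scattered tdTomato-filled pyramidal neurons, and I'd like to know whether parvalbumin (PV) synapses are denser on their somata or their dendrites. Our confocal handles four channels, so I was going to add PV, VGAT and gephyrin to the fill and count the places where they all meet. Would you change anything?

Requiring gephyrin is customary, but it drops roughly a fifth to a third of somatic PV synapses against a tenth of dendritic ones, tilting your comparison toward dendrites. Give that channel to GABA-A receptor α1. Count VGAT-positive PV boutons facing α1 puncta on the filled cell in 3D.

Those fractions are tentative, and α1 needs validating too. Measure its detection rate separately on somata and dendrites, ideally against electron microscopy. Subtract chance matches, estimated by shifting the α1 channel, then divide each count by its own rate.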